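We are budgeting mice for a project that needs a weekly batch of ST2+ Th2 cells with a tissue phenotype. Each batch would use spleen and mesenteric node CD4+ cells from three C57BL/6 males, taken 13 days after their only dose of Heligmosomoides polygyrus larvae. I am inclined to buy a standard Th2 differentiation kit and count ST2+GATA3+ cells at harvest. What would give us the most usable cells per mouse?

CD4+ cells primed by this worm need just IL-2 and IL-33 to yield ST2+ Th2 cells. Standard differentiation, mainly through anti-CD3/CD28, leaves you a smaller percentage and fewer of them, even alongside IL-33. Skip the kit, including its IL-4 and anti-IFN-γ. Start each batch at 0.5 million cells/mL with human IL-2 at 100 U/mL and IL-33 at 25 ng/mL, and harvest five days later. If less fully characterized cells are acceptable, boost the yield with 25 ng/mL each of TSLP and IL-25. Buying only one gains you nothing, so order both.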